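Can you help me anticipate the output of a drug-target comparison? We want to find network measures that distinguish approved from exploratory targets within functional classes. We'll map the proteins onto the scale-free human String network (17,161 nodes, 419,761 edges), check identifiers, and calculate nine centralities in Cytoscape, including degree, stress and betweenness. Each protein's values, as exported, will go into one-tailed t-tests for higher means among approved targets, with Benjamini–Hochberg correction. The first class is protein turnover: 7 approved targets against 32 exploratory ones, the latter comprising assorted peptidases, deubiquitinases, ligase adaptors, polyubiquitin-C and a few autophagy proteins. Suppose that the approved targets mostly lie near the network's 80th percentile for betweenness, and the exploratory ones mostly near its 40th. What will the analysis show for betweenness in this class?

The percentiles suggest a clear separation, but a t-test compares raw means, and betweenness in a scale-free network spans many orders of magnitude. That matters if either group contains an extreme hub, and your exploratory group does. Polyubiquitin-C is typically among the most connected proteins in human String, and its betweenness could easily be a thousand or more times that of an 80th-percentile protein.

Even divided among 32 proteins, that one value would put the exploratory mean roughly tens of times above the approved mean, while hugely inflating the variance. The t statistic would be around −0.5 to −1, depending on whether variances are pooled, giving a one-tailed p of roughly 0.7 to 0.85 before correction.

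A Mann–Whitney test would probably recover the separation you describe, so use that across the measures, and check how the means change without polyubiquitin-C. As planned, the analysis will report betweenness as not significant in this class, with the higher mean in the exploratory group, even though the typical approved target is more central.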